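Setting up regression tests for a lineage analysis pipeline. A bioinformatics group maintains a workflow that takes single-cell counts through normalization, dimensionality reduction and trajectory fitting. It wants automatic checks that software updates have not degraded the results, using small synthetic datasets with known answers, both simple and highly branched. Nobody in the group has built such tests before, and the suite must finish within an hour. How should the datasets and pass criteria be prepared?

Use a small, frozen set of simulated datasets, and set pass thresholds from the variation of the current trusted pipeline. Each run should be compared with both the known truth and that baseline.

Generate the data with dyntoy, or dyngen if more realistic expression matters. A good start is a line, a single fork, and trees with three and seven bifurcations, each at low and moderate noise. Use about 1,000 genes and 100 to 200 cells per branch. Before freezing a branched dataset, check that nearest neighbours in normalized expression rarely join non-adjacent branches, and replace it if they often do. Branches can fold back in large simulated trees, as in Splatter's paths mode, so a sound pipeline may disagree with the labels. Save the counts, cell IDs, root, true pseudotime, branch labels and topology with checksums. Do not regenerate them during testing, because a simulator update would change the test itself.

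Score ordering by Spearman correlation within each lineage, branch assignment by adjusted Rand index, and topology by the numbers of tips and branch points. Join results to the truth by cell ID, and fail on missing or duplicated IDs. Check intermediate stages too, comparing normalized values within a numerical tolerance and embeddings by nearest neighbour overlap, since axes can flip harmlessly.

To calibrate, run the trusted version with about 20 seeds per dataset. Put each threshold at the median score minus about three standard deviations, allowing at least 0.02 so that trivial changes pass. Clean, simple cases should usually exceed 0.9 in correlation and recover the exact topology. Complex trees need their own lower thresholds and perhaps a tolerance of one tip. If the baseline is near chance, make that dataset easier, as it cannot reveal degradation.

Then confirm that the suite fails when you deliberately shuffle cell labels or choose the wrong root. Include a case that forces any chunked or parallel code to run.

For routine checks, run three fixed seeds per dataset in parallel through testthat or pytest, aiming for 30 minutes. If that overruns, move the largest trees to a nightly job. Record package versions with every run, and update baselines only after someone has reviewed the difference.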